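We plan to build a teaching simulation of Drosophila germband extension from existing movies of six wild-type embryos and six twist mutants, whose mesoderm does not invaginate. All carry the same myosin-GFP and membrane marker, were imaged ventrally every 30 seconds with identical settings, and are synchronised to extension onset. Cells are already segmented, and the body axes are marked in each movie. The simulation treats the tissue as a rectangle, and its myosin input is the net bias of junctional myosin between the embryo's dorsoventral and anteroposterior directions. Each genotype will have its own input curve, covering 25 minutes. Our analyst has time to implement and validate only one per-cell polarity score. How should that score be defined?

Start with what the simulation consumes, which is a bias between two fixed body directions. A score giving only the strength of polarity would count a cell polarised diagonally, or the wrong way, as contributing. You therefore need a signed score referred to the marked axes, which also lets random fluctuations cancel on averaging.

Now picture the cells in the two sets of movies. In the wild type, the invaginating mesoderm pulls on the neighbouring ectoderm and should stretch it dorsoventrally around the start of extension. The twist mutants lack that pull. Cell shape is therefore likely to differ by genotype and change over your 25 minutes.

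Would the score notice? Imagine a stretched cell with perfectly uniform myosin around its edge. It has more boundary running dorsoventrally, so summing fluorescence by orientation reports polarity where there is no enrichment. Sampling by angle from the cell's centre also mixes shape into the measurement. You could end up feeding the simulation a difference in stretching labelled as a difference in myosin.

The remedy is to ask how bright the boundary is per unit length, given the direction in which it runs. Fitting brightness against orientation, with a constant term, does this. A uniformly labelled cell then scores zero whatever its shape.

Other worries are smaller. The shared reporter and settings make intensities reasonably comparable, and should make bleaching similar. Synchronisation handles timing, and the marked axes handle mounting angle. Uniform background goes into the constant. I would not divide by mean brightness, since that would hide a real reduction in the myosin available to pull.

I would sample each cell's outline at equal spacing and fit myosin intensity to a constant plus the cosine and sine of twice the local junction angle, measured from the dorsoventral axis. The score is the signed cosine coefficient, positive for brighter dorsoventrally running junctions, averaged within each embryo and then by genotype. Use only ectoderm, since the mutants retain would-be mesoderm on the surface. Validate by painting uniform myosin onto real outlines from both genotypes and confirming scores near zero. I am confident in this definition, though the size of the artefact it avoids remains unknown.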